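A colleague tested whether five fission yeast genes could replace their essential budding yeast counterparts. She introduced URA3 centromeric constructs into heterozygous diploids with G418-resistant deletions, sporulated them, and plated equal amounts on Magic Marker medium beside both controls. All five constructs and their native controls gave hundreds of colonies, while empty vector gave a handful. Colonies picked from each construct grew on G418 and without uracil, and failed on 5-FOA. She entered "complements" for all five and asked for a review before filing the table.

Her calls stand. The known weakness of this assay concerns constructs that look like empty vector or give an uncertain excess. Background can obscure weak rescue, and even a native gene can be missed, so those constructs need tetrad dissection before anyone rejects them. Here every construct gave a clear excess, which leaves no negative in which a rescue could be hiding.

The review therefore follows the ordinary steps.

1. Confirm that each construct was compared with empty vector in the same deletion strain. She did this with equal amounts of culture, so the background level is known.
2. Look at the native controls. Each grew well, showing what rescue looks like in that strain on this medium.
3. Judge the excess. Hundreds of colonies against a handful is clear, and none of the five is borderline.
4. Confirm that the colonies carry the deletion marker and the plasmid. Growth on G418 shows the former, and growth without uracil shows the latter.
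5. Confirm that they need the plasmid. This matters most for a positive, because a background colony retaining the yeast gene could lose the plasmid and grow on 5-FOA. Hers failed on 5-FOA, as rescued cells should.
6. Record the evidence accurately. The plating column should read "complements, plasmid-dependent", and the dissection column should read "not dissected". The conclusion applies to these genes as expressed from this vector.

Laboratories have had mixed results with this plating assay, and its false-positive rate is poorly known, so anyone using it should check it with their own controls and a plasmid-loss test. She has already done both. Nothing in these data calls for dissection, and she can file the table with all five calls unchanged.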